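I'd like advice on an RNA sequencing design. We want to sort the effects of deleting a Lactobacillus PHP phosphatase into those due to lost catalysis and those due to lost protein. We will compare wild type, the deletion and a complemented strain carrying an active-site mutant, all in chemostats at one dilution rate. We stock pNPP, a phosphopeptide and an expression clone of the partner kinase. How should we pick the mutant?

Growth-rate differences usually bedevil these comparisons, but your chemostats take care of them.

The weak point is that your whole classification treats one allele as having no function left. An allele that retains a little can conceal most of what that function does. In flies, a long-trusted null of the receptor Draper still makes some protein, and so understates the receptor's importance in pruning neurons. If your mutant still works on the kinase, transcripts that depend on catalysis could be restored and land on your "protein only" list.

Don't choose by pNPP or peptide. On the evidence of one PHP enzyme, a mutant at the predicted metal-binding histidine of motif II can be negative on both, yet dephosphorylate the kinase about normally in an endpoint assay. Make several candidates, including alanine at the motif III catalytic arginine. Purify the kinase's catalytic domain, already phosphorylated, from E. coli. Mix 5 µg of each protein in 50 µl at pH 8 with 1 mM manganese chloride for two hours at 37°C. Provided that wild type removes the phosphotyrosine, pick a mutant indistinguishable from no enzyme.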